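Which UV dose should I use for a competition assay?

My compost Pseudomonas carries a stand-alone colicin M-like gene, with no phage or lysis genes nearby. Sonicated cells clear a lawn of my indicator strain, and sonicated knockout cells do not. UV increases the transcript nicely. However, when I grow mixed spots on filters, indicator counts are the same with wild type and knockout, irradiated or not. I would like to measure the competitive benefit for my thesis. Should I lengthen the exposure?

A bacteriocin only affects colony counts once it has left the producer, and transcript levels say nothing about that step. Your sonicator opens cells. Your UV treatment may be leaving them intact.

Before changing the dose, try drying the grown mixture and letting it recover. That releases syringacin M, probably as producers die. It has little testing beyond that system, and some other induction regimen might also work.

Start both 1:1 mixtures from washed cells at OD600 0.01, using 5 µL per 6 mm disc. Give them 16 hours at 28°C on King's B with a 0.5% agar overlay containing 1 mM CaCl₂. Put the discs in an open, empty dish inside a sealed tub holding saturated MgCl₂ for 4 hours at room temperature. Aim for about one producer in a hundred surviving, and adjust the time if necessary.

Don't rinse, and don't skip the recovery. Incubate on fresh overlay plates until hour 48, then compute log10(indicator CFU with knockout / indicator CFU with wild type). Look for a positive value in dried mixtures and roughly zero in undried ones, with wild type and knockout recovering alike. If both values are zero, blot cell-free washes for tagged bacteriocin.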